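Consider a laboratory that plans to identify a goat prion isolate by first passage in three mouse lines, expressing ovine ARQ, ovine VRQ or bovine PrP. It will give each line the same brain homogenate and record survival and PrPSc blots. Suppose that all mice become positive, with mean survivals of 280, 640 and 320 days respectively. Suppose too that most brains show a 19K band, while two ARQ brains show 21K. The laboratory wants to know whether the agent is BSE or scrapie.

Question 1. Do the band sizes identify the agent?

They do not. Experimental goat BSE yields 21K in some ARQ mice of the tgShpIX line, for reasons still unproven. Scrapie frequently yields 19K in VRQ and bovine PrP mice.

Question 2. What should be calculated?

Calculate each line's efficiency as the proportion positive times a survival score. Means under 200 days score 1.00, the next four 100-day ranges score 0.83, 0.67, 0.50 and 0.33, and longer means score 0.17. This gives 0.83 for ARQ, 0.17 for VRQ and 0.67 for bovine PrP. VRQ trails by 0.66 and 0.50. Trailing both hosts by about 0.5 or more suggests BSE, whereas trailing only ARQ would not.

Question 3. What completes the identification?

The margin comes from experimental goat BSE and is untested as a rule for other sources, so check that it clearly separates the laboratory's references. Then examine each bovine PrP brain. If its PrPSc is mostly diglycosylated, report BSE despite the two 21K brains. Otherwise, report the result as inconclusive.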